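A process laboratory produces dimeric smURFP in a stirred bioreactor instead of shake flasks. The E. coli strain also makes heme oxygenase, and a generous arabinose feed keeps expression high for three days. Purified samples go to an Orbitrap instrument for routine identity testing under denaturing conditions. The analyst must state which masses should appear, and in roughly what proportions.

Suppose cells make P chains and supply B attachable biliverdins. Each chain has one site, so occupancy f cannot exceed the smaller of B/P and 1. Nothing fixes it at one per dimer. Denaturation separates the chains, giving apo intensity proportional to 1 − f and holo intensity, 583 Da higher, proportional to f. With similar ionization, f = holo/(apo + holo), and dimers average 2f chromophores.

Strong induction raises P, so predict an apo peak several times the holo peak. Supply limitation remains an inference. Test tenfold less arabinose, which may reverse the proportions.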